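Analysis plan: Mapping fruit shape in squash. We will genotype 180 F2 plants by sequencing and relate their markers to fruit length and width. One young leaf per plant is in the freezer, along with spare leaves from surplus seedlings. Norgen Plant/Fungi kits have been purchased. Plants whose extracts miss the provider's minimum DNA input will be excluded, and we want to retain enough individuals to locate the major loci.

We will lyse the finely ground leaves for ten minutes at about 25°C. With this CTAB kit, the prescribed 65°C can forfeit around two thirds of the recoverable squash DNA, possibly because dissolved mucilage impairs column binding. Any resulting exclusions would weaken the mapping.

Support for unheated lysis comes from a single laboratory, so we will verify it before using the mapping leaves. Ten spare powders will each be divided into equal masses and extracted at the two temperatures under otherwise identical conditions. From fluorometric yields, we will calculate exp(mean(ln(unheated/heated))) and apply a two-sided Wilcoxon signed-rank test to the log ratios. Five pairs would be insufficient to reach 0.05. We will also look for A260/A230 around 2.0–2.2 and an intact high-molecular-weight gel band.

Unless those checks favor heating, the whole population will be extracted unheated. We will allow dilution volume for threefold or more DNA, but normalize every sample from its measured concentration. Library preparation, genotype calling and the locus scan will follow, with exclusions for insufficient DNA reported.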